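Adding up the angles along a crawling worm is meant to tell you whether a stimulus changes its bending. But bending includes both rhythmic undulation and turning, and one tends to grow as the other fades. The animal can change its gait while your sum barely moves.

Immunologists count dendritic cells to confirm that a depletion has worked. In an inflamed mouse lung, repeated treatment can remove the conventional kind while an inflammatory kind accumulates, leaving the count level. In both cases, one number contains two changes that erase each other.

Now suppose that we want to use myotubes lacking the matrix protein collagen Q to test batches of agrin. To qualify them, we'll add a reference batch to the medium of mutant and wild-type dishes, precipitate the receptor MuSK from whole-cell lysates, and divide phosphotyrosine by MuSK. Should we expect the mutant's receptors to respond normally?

This ratio also merges two quantities, so a loss in one can absorb a gain in the other. Our counterparts to the two movements, or the two cell types, are how much MuSK sits where agrin can reach it and how strongly that MuSK responds. No analogy gives you their directions. Limited evidence puts the mutant's surface pool at around 60% of normal, with more phosphorylation per surface receptor. Expect a nearly normal ratio, then, which would wrongly qualify these cells as equivalent.

Losing a matrix protein can change surface receptor while leaving the total alone. So label parallel, unstimulated dishes with membrane-impermeable biotin, capture on streptavidin, and blot MuSK against transferrin receptor. Express everything relative to wild type, confirm that total MuSK matches, and divide your ratio by the surface level. Report phosphorylation both overall and per surface receptor.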